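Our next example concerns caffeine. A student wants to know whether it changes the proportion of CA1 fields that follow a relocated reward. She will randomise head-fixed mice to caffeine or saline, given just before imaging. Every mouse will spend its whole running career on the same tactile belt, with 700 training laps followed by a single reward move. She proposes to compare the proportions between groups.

Should we worry about what these animals have learned beforehand? That becomes a concern when a comparison spans a first and a second environment. In one tactile-belt preparation, CA1 fields lean toward the reward on a second belt and keep doing so after equal training. The picture is mixed across laboratories, so anyone using two belts should look for that shift on their own rig and analyse the belts separately.

But look at her schedule. Each mouse only ever meets one belt. Both groups have the same practice, and both are experiencing their first reward move. Belt history cannot produce a difference between groups whose belt histories are identical, and training them on another belt would answer a question she hasn't asked.

So she should calculate the fractions of retained fields that follow, stay or fall in between, and note how many cells gain or lose a field. With the mouse as her unit, she can compare caffeine directly with saline and report the difference as the drug's effect in this task.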